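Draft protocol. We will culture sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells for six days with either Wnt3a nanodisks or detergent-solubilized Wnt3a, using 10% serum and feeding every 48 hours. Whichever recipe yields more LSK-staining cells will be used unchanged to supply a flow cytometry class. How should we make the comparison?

Comments. Only one arm contains a carrier, and carriers can generate effects that get assigned to their cargo. Empty disks can raise total and LSK counts without detectable β-catenin stabilization, despite HDL's suppression of progenitors in vivo. A win for disks could therefore exaggerate Wnt3a's potency.

That mistake requires a claim about which ingredient worked, however, and you are choosing between complete recipes. A cell gained through the carrier serves the class equally well, so a direct comparison is right.

1. Split each sort between the two recipes, seeding equal numbers.
2. On day six, multiply viable counts by LSK fractions.
3. Repeat with independent sorts and adopt the recipe with the higher paired yield.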